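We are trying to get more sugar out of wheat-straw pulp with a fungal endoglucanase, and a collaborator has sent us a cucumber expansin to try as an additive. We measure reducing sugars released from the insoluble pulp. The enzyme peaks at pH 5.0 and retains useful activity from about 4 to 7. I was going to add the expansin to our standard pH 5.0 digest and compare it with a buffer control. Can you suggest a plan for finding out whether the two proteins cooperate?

Spread the comparison over several pH values, because an expansin's benefit can disappear at its partner enzyme's optimum. This can happen with the expansin EXLX1 and the cellulose-grafting enzyme hetero-trans-β-glucanase, and the expansin's own active range is no safe guide. The evidence is narrow and may not carry over to your pair, so do not borrow anyone else's best pH.

1. Prepare digests at pH 4.0, 4.5, 5.0, 6.0 and 6.8, with expansin or matched buffer, in at least triplicate. Check the pH with all components present.
2. Choose an enzyme loading and sampling time that give linear sugar release in every condition.
3. Subtract matching inactivated-enzyme blanks. At each pH, divide the supplemented rate by the control rate, and also take their difference. A sluggish control can turn a trivial gain into a large ratio.
4. Where stimulation appears, check that it increases with expansin dose, survives excess bovine serum albumin and disappears on a soluble glucan. Expansin alone should release no sugar.

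Judge cooperation from the whole series, even if pH 5.0 shows nothing.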